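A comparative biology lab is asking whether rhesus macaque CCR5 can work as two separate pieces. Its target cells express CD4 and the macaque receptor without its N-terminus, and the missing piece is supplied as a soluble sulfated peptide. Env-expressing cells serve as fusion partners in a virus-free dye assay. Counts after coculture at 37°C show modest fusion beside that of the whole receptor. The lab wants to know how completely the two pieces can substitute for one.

Each double-colored cell records a chain of events: Env binds CD4, quickly picks up peptide, slowly engages the receptor body, and drives fusion. The count thus reflects only Env that completes the slow step while still active. At 37°C much probably does not, making functional pieces look inadequate.

Three requirements follow. First, assembly needs a cooler waiting period before fusion. Second, because engagement seems to require bound peptide, useful waiting time equals hold length minus the delay before peptide addition. Make that delay zero, starting with 200 μM. Third, cold hinders engagement, so wait at the highest temperature that still prevents fusion.

Start with two hours near 27°C for the split receptor and near 18°C for the whole one, followed by two hours at 37°C without washing. These settings are unproven for macaque CCR5, so determine both thresholds, vary the duration, and compare with delayed peptide. Saturating gp41 inhibitor added before warming should prevent dye exchange.

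Only contacting cells can fuse, giving F = fused / (fused + unfused targets touching effectors). Removing peptide-independent fusion gives percent capacity as 100 × [F(both pieces) − F(body alone)] / F(whole), at matched receptor density.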